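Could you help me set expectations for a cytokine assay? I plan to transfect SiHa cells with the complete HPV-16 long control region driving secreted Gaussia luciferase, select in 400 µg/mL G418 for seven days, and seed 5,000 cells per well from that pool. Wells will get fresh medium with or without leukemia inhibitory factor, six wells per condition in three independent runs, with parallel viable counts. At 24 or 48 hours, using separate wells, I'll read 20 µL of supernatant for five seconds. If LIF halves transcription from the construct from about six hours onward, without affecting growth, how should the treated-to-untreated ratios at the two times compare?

Both ratios should lie above 0.5, with the 48-hour ratio slightly lower. Expect roughly 0.6–0.7 at 24 hours and 0.55–0.6 at 48 hours.

Gaussia luciferase is stable for days in medium, so each reading adds up nearly everything secreted since the medium change. Treated wells make the full amount for six hours and half as much thereafter. With constant baseline output, the ratio is (6 + 18 × 0.5)/24, or about 0.63, at 24 hours, and (6 + 42 × 0.5)/48, or about 0.56, at 48 hours. The early, unrepressed contribution becomes a smaller share of the total as time passes.

Existing mRNA and protein already in the secretory pathway will delay the fall. An extra four hours of effective lag, for example, would give about 0.71 and 0.60. Cell growth pushes both ratios slightly back towards 0.5, because more of the signal is made late. Neither changes the order.

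Whether the native viral genes respond like the reporter would matter for a later claim about E6/E7, but your prediction concerns transcription from the construct itself, so it does not affect these numbers. Both arms also come from the same pool and share its mixture of copy numbers.

Calculate a background-subtracted ratio for each time within each run, and treat the three runs as your replicates. Repression should be evident at both times, although the small gap between the two ratios may be hard to resolve.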